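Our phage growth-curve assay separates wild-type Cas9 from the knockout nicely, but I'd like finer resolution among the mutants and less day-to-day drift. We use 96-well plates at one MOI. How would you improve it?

Replace the single MOI with a tenfold series from about 0.0001 to 10, since weak mutants separate at low doses and strong ones at high doses. Score area under the curve relative to each strain's uninfected well, stopping before resistant cells regrow, and fit the MOI giving half protection.

To reduce drift:

- Start from log-phase cultures adjusted to an OD600 of 0.05, with fixed induction timing.
- Use one titred lysate and one medium batch, diluting phage fresh.
- Normalise to wild type and knockout on every plate, across three separate days.
- Vary strain positions and fill edge wells with medium.

If mutants still bunch near wild type, lower Cas9 expression or use a weaker guide. If they bunch near the knockout, transforming pre-induced cells with target, escape-mutant and empty plasmids may reveal activity too weak to stop phage, but check that sensitivity with a known weak Cas9 mutant. For very small differences, barcoded competition is more sensitive than growth curves.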